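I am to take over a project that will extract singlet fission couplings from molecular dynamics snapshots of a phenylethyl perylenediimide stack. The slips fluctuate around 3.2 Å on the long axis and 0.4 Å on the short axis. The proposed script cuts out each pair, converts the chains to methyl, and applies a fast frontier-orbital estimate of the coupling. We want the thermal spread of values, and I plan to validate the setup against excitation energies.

The routine is to trim and then check excitation energies, but those can be right while the coupling is wrong. With nonorthogonal configuration interaction, perylenediimide dimers at these slips lose around 40% of their fission coupling when phenylethyl becomes methyl or hydrogen, and their excitation energies hardly budge. If our orbital estimate behaves likewise, my distribution will be distorted.

I will pick a typical snapshot and calculate its coupling with methyl and with intact chains, holding geometry and settings fixed. Then I will repeat across our range of slips. Where methyl misses our tolerance, I will try ethyl first, following the original chain's direction.

My officemate asks, "Can you really count on ethyl? What if that's off too?"

I can count on it to about a tenth for that one packing and method. For our estimator and shifting geometries, it still has to earn its place. If it fails, I will lengthen the cap, up to the whole chain if necessary. The production run gets the shortest group that matches across the test snapshots.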